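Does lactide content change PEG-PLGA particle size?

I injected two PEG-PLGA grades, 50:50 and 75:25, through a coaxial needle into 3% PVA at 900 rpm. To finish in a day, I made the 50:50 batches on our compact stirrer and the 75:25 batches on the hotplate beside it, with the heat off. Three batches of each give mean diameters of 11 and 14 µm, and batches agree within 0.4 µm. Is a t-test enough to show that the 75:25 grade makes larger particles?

A t-test can tell you that the groups differ, but you changed both the polymer and the stirrer, and no analysis of these six batches can separate the two.

Stirring breaks up your droplets, and the rpm setting does not measure the agitation they receive. Motor behavior, magnetic coupling and plate design may all matter. Two models at the same setting can give mean diameters about a third apart, enough to cover your 27% gap.

Your close replicates offer no protection, because all batches from one machine share its bias. You might also reason that, with diameter varying roughly as 1/rpm, the hotplate would have to run at an unlikely 700 rpm. That calculation considers only speed, so it cannot clear the equipment.

Here is how to settle it:

1. Fix the vessel, stir bar, needle, bath volume and polymer concentration.
2. Make three independent 75:25 batches on the compact stirrer, sizing at least 200 particles for the condition and inspecting their shape. Comparing these with your 50:50 batches is the smallest useful repair.
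3. If you want to keep using both machines, also make three 50:50 batches on the hotplate.
4. With all four combinations in hand, fit log(mean diameter) = grade + stirrer + grade × stirrer, using one value per batch.
5. Check that the grade difference appears within each stirrer. If its magnitude differs, report it separately for each.
6. Keep the 50:50 recipe as a reference, and repeat it whenever hardware changes.

Please don't just subtract a third from the hotplate results. Evidence on this bias is thin, and it supplies no correction factor or rule about which type makes larger particles. The extra batches will show what happens at your speed and viscosity. Until then, report both sizes and say that grade and stirrer changed together.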